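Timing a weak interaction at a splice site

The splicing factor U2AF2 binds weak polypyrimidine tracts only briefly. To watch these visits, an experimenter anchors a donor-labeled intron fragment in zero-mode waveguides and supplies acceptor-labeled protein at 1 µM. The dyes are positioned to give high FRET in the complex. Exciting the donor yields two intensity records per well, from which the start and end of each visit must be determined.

Require a fall in the donor by scoring each frame as M = A × (D − D0)². Here A and D are corrected acceptor and donor intensities, and D0 is the median of that molecule's unbound donor plateau. After removing donor blinks and bleaching, choose one threshold per trace, above baseline noise and below clear events. Higher scores count as bound.

Thresholding FRET efficiency invents visits because protein adsorbed to the waveguide adds acceptor light, even under donor-only excitation. Adsorption leaves the donor unchanged, so M stays near zero. The score has had little validation, so check that each visit begins and ends with opposing intensity steps.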